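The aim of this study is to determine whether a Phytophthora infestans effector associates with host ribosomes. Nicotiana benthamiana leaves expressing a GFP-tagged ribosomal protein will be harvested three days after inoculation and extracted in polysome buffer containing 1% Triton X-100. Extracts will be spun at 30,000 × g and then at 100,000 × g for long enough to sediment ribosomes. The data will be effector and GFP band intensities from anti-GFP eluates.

The primary analysis will use eluates from the 100,000 × g pellet, with the earlier spin treated as ordinary clarification.

That choice would be risky for intact plant endocytic compartments captured through clathrin or Ara6. Their effector cargo is recovered chiefly at 30,000 × g, apparently because those baits sit on relatively large membrane structures. Here the bait is ribosomal and the buffer contains detergent, which dissolves such structures and releases membrane-bound ribosomes. There is consequently no reason to favour the slower pellet.

For every biological replicate, we will resuspend the ribosomal pellet, perform the capture and load eluate corresponding to a fixed leaf mass. We will subtract local background from unsaturated bands and report both effector intensity and effector intensity divided by bait intensity.

Infected leaves expressing free GFP will provide the nonspecific binding control. Recovery of ribosomal RNA from both subunits will verify that the beads captured ribosomes. We will conclude that the effector associates with ribosomes only if its signal consistently exceeds the control across replicates, and we will not interpret co-purification as proof of direct binding.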